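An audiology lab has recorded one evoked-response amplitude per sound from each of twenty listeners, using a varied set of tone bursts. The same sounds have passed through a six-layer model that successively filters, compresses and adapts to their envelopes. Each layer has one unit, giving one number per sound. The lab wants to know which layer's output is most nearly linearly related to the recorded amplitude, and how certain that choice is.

Start with a listener's amplitude y and a layer's output x, related by y = a + bx + noise. Least squares gives b = cov(x, y)/var(x). Substituting this slope leaves a residual variance of var(y)(1 − r²), where r is the Pearson correlation. The best linear fit therefore belongs to the layer with the largest r².

With many units per layer and multivoxel responses, there would be a further choice. Regression could suppress irrelevant units, whereas representational similarity analysis would retain them, and the two could reliably favour different layers. One would then need both metrics before naming a match.

This model has just one unit per layer. Its slope rescales the entire output and cannot favour some features over others, so that source of disagreement is absent. There is also no pattern across units from which to compute correlation dissimilarities.

The ordinary analysis is appropriate. Fit a line for each layer and listener, compare average held-out prediction errors, and bootstrap listeners to see how often each layer wins. Report the best linear match, along with any close competitors.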